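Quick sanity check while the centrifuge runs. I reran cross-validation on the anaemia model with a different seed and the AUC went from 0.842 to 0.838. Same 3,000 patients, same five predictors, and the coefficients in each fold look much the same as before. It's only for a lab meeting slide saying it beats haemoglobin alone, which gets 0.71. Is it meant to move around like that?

Yes, that's normal. A new seed puts different patients in each fold, so the fitted models and their AUC shift slightly. A change of 0.004 is tiny beside your lead of about 0.13 over haemoglobin alone, and the stable coefficients are reassuring too.

Both runs round to the same number, so put "cross-validated AUC 0.84 versus 0.71 for haemoglobin alone" on the slide. There's no need to rerun anything.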